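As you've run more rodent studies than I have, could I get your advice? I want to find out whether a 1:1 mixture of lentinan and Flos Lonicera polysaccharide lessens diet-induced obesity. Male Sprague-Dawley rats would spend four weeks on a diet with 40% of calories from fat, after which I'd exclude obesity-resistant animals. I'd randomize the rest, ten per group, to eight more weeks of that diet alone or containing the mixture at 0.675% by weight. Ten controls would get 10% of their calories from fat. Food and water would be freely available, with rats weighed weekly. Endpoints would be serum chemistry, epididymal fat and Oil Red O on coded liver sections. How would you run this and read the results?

Your key comparison is between two groups of already obese rats on the same diet, so I would first check whether excluding resistant animals could bias it. Because you exclude before randomizing, selection and regression to the mean affect both arms equally. It only narrows the conclusion to obesity-prone males and somewhat widens the gap from the unselected lean controls. Fix the cutoff beforehand and start roughly 30 rats on the high-fat diet to retain 20.

I would also consider whether adding the mixture changes the food itself. At 0.675%, it dilutes energy density by less than 1%, too little to explain a substantial loss of fat in freely fed rats. Strong taste aversion is also unlikely at that level, and would show up as an abrupt fall in intake during the first few days. A gradual reduction in eating could simply be how the treatment works, so pair-feeding can wait for a follow-up.

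I would run it as you propose, stratifying the randomization by week-four weight and recording food intake, daily at first and then weekly. A 450 g rat eating roughly 20 g a day would receive about 300 mg/kg daily. At the end, use the same fasting period for all groups, weigh both epididymal pads, and freeze tissue from the same liver lobe for Oil Red O.

Confirm first that untreated high-fat rats are heavier and fatter than the controls, then compare the two high-fat arms, adjusting for weight at randomization. Less weight gain together with smaller fat pads would show that the mixture lessens diet-induced obesity, and lower serum lipids and liver staining would support an accompanying metabolic benefit. That conclusion would apply to the mixture as a whole, since claiming synergy would require groups given each component alone.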